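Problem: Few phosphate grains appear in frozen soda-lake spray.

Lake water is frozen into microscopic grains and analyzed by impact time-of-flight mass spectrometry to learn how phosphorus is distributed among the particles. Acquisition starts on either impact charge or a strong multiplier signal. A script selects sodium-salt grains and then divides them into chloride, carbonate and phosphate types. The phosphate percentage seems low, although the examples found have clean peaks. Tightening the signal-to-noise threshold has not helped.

Likely cause: The first selection may be discarding phosphate grains. If Na⁺ supplies the start signal, the spectrum begins after that line. Chloride and carbonate types pass on the strength of their clusters, which the phosphate type lacks. Cleaner signals cannot replace an unrecorded peak.

Diagnosis: Cross-tabulate grain type and start signal. With a fraction f of selected grains started by impact, finding all k phosphate grains in that mode has probability f^k under chance alone. Use a binomial tail for a majority.

Remedy: When phosphate strongly favors that mode, drop ion-triggered records from both counts. Calculate p = k/N from the remaining k phosphate and N total salt grains, with standard error √[p(1−p)/N], or exact binomial limits for small counts. If f is near a quarter, the original percentage could be about fourfold low. Quote it alongside as the conservative figure.

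Verification: This cause is inferred rather than proven. Delete the sodium line and everything before it from impact-started records, then rerun the script. The remedy overshoots if phosphate grains preferentially trigger on impact.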